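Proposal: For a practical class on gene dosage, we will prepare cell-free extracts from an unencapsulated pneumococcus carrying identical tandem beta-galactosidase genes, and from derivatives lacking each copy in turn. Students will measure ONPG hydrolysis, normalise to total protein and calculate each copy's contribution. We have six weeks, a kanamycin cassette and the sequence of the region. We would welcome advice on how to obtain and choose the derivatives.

Review: You need a complete set of variants, and the obvious route, one construct directed at their shared sequence, leaves the composition of that set to the cells. A process capable of making two things may deliver almost exclusively one, so choosing several at random needn't complete the set.

Your two mutant extracts could thus come from the same genotype. If the undisturbed copy makes most of the enzyme, both will look nearly parental, and the class will learn that the copies compensate for each other when they do nothing of the sort.

Knockouts of identical tandem genes can be recovered in very unequal numbers, and the copy that matters most may not appear at all. Evidence is limited to one locus, with no established cause, but allow time for it.

In the first fortnight, isolate about twelve clones from separate transformations. Identify the disrupted copy in each using a primer beyond the insertion, paired in turn with one outside the duplication and one spanning the junction. Keep only clones that retain the duplication. If a type is lacking, don't rely on more picking: even a 5% share takes 59 independent clones for a 95% chance of recovery. Try an arm anchored at that copy's unique boundary, though success isn't assured, and label each extract only by its mapped insertion.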